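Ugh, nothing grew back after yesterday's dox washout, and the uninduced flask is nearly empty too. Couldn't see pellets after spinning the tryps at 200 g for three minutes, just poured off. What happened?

You almost certainly poured the cells away. Three minutes at 200 g is too gentle to pellet trypanosomes, and losing the uninduced culture too points to the spin rather than the knockdown.

Next time, spin at about 1,000 to 1,500 g for ten minutes at room temperature in conical tubes, checking that the display reads g rather than rpm. Mark where the pellet should be, since it may be invisible even after a good spin. Pipette off the supernatant promptly, before they swim back up, leaving about 200 µl. Wash three times in warm dox-free medium made with tetracycline-free serum, then count and reseed, at around 100,000 per ml for bloodstream forms or at least a million for procyclics.

Count before spinning too, and keep the supernatants until you know you have the cells. Swimmers in the supernatant mean you need to spin again. If you recover plenty but they die overnight, suspect the wash medium and test it on unspun cells.

The uninduced flask may recover in a few days if anything is still swimming, but thaw a vial now if you have no backup culture. Restart the induction either way, because regrowth from a few survivors won't tell you whether the effect is reversible. For bloodstream RNAi, use the lowest dox dose that still gives full arrest, since carryover could prolong knockdown. That may vary by clone, so titrate around 0.3 ng/ml against your usual dose. Follow growth for at least three days after washout, as recovery can lag by a day.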